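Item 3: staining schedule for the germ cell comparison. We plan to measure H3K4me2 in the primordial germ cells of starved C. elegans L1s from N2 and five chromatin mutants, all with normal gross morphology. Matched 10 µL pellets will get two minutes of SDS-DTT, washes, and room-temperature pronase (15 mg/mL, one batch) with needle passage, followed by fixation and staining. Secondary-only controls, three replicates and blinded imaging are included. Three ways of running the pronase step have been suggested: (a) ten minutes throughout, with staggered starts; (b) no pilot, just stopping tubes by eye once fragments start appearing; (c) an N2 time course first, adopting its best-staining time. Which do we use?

Matched pellets and one pronase batch make the amounts of worm and enzyme comparable, and staggered starts would make exposure times exact. But does equal exposure give equal digestion in six genotypes? SDS-DTT and pronase must breach the cuticle, and chromatin mutants can alter the expression of collagens and other cuticle components without looking abnormal.

That matters because antibody access contributes to the measured brightness. A resistant strain could appear low in H3K4me2, while a fragile one could appear high through better penetration or low through damage before fixation. Such a difference is only a risk, but it would follow genotype and repeat in all three replicates. Blinding would not remove it, and secondary-only controls report background without showing whether antibody reached the germ cell nuclei.

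Option (a) assumes that the cuticles are equivalent. Option (c) finds a good time for N2 and then makes the same assumption about the mutants, so its extra work leaves the main uncertainty untouched.

Does (b) escape this? It at least lets each tube respond to its own worms. However, the first fragments come from the most fragile individuals and say little about the majority, and with no pilot nobody knows whether that moment gives good staining. Choosing each strain's brightest H3K4me2 time would also be unsatisfactory, since it tunes the preparation on the quantity being compared.

What is needed is a measure of access that does not depend on the mark. A compatible total H3 antibody provides one in the same nuclei, whereas DAPI is small enough to enter where antibodies cannot.

We should extend (c) to all six strains in one small pilot, sampling at roughly five, ten and fifteen minutes and scoring the fraction of germ cells with intact nuclei and even H3 staining. If one time works for all, use it with staggered starts. If not, fix a separate time for each strain that gives comparable access. Keep the H3 co-stain in the main experiment and report H3K4me2 relative to it.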